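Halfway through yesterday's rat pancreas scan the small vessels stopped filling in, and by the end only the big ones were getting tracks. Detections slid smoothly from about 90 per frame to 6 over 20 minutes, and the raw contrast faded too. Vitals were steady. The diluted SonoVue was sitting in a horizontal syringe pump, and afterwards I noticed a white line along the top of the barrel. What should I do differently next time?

Your bubbles floated out of suspension. The white line was SonoVue collecting along the top of the barrel, so the pump was delivering something ever closer to saline. Small vessels drop out first because so few bubbles pass through them.

Next time, keep the syringe mixed. A rotating or rocking pump is best, and a tiny stir bar in the barrel, driven slowly, also works. Otherwise, clamp the line and gently roll the syringe every two minutes, between acquisition blocks. Resuspend the vial and dilute just before starting, and load only five to ten minutes' worth, since diluted bubbles also degrade faster. Keep the tubing short, because they float there too.

You can check the fix without a rat. Run the pump for 20 minutes and image equal samples of early and late outflow in a beaker of water. If the signal still fades despite mixing, use fresher, less diluted aliquots. If mixing proves impractical, give small boluses from a freshly resuspended vial every two to three minutes. During the scan, watch detections per frame and remix if they fall by about a fifth.

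Yesterday's early frames are probably usable, so reconstruct the first half separately. Just don't interpret the later loss of vessels as reduced perfusion, and compare with other animals at similar total bubble counts.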